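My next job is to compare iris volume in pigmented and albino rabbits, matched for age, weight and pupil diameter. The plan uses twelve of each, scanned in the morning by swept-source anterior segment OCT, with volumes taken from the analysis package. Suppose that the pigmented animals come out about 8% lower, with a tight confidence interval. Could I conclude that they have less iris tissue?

My groups differ in something that affects how easily their edges can be seen. When software measures an object by outlining it, a less visible object can come out smaller without being smaller. A narrow interval offers no protection, because the same parts can go missing in every member of a group.

Pigment could hide more of the root and back surface in one set of rabbits. I might then report an anatomical difference that was really a difference in detection.

I know that in older humans, automatic outlines often cut off the iris root and pupil margin despite clear scans, probably through pigment attenuation and blending with the lens. They understate the iris by about 3-3.5 µL, or 7-10%, yet overstate the chamber by only about 1%. My supposed difference is of that order, though for rabbits this remains a suspicion.

So I couldn't conclude it yet. I'll correct every slice in a subset from each group, out to the ciliary body junction, pupil margin and posterior surface, with a second reader checking. Separate offsets for the two groups should show whether the difference survives correction.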